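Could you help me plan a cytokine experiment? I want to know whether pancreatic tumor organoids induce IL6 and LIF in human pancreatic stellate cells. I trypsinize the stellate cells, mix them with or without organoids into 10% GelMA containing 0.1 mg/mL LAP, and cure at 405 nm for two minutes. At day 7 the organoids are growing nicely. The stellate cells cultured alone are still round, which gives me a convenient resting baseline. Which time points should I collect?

Stellate cells that are still round after a week may be dying, which would invalidate every fold change against that baseline. Even mild LAP photocuring can kill them, probably through radicals, while organoids grow regardless. Stain your current gels for live and dead cells, then rebuild the cultures with protection.

1. Immediately before harvest, give the stellate cells 5 mM N-acetylcysteine (NAC) in medium for two hours at 37 °C, using a 1 M stock at pH 7. The organoids need no pretreatment.
2. Wash three times with PBS, since antioxidant carried into the mixture can hinder gelation.
3. Detach, pellet and resuspend at one million cells/mL in your GelMA mixture.
4. Cure promptly, starting at 5.5 mW/cm² for 120 seconds, and feed with ordinary medium.

Pilot this beside untreated cells, looking for better viability and star-shaped networks by day 7. Then collect at days 1 and 7, with monolayer references for IL6, LIF, ACTA2 and CTGF. Protection is partial, so measure viability in both arms. Later time points need their own validation.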